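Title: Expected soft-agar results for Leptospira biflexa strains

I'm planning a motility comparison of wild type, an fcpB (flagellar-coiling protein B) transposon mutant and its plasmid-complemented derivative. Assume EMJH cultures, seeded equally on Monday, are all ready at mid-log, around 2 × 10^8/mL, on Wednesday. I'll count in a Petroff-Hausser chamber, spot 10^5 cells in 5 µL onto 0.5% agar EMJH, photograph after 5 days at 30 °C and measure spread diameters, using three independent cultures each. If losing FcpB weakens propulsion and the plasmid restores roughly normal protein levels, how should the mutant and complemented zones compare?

Let's imagine we get a small mutant zone and a good rescue, yet are wrong to credit swimming. Working backwards, the diameter depends on multiplication as well as movement, and complementation could repair a growth defect just as neatly as a motility defect. Counting the inoculum only makes the starting numbers equal.

How large could that growth difference be? We seeded equally on Monday, and all three strains reached about the same mid-log density on Wednesday. They were still growing, so the mutant hasn't simply caught up at a plateau. Spreading speed scales roughly with the square root of growth rate times effective diffusivity, so halving the spread through growth alone would take roughly fourfold slower growth. Over two days and multiple doublings, even a much smaller defect would have shown in our counts. A defect confined to agar is conceivable, but we have little reason to expect one in the same medium.

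We might also lose the plasmid over five days without selection. That would have to happen early and extensively to erase rescue, because the cells retaining it swim better and lead the edge we measure. At most, we'd expect a slightly smaller zone.

So we should see a clearly smaller, more compact mutant zone, staying nearer the original spot, while the complemented strain spreads to about the wild-type diameter or slightly less. With growth already comparable, we can reasonably read that as impaired motility from losing FcpB, restored by complementation.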